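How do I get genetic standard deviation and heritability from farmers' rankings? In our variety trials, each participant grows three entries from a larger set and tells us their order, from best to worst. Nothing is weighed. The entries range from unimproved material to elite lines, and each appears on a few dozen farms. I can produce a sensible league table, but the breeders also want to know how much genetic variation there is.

Rankings reveal distance only through upsets, when a poorer variety beats a better one. A variety that nearly always wins or loses therefore gets an extreme estimate with a huge variance. You might expect that to inflate the genetic standard deviation (SD), but inverse-variance weighting almost erases both tails. The SD tends to come out too low, even when the order is right.

1. Check replication. About 30 farms per variety generally suffice if genetic SD is below twice the residual SD. Around that ratio or above, you may need more than 100.
2. Fit a Thurstonian model with normal errors, residual variance one and a reference mean of zero. The estimated means, m, are in residual SD units.
3. Invert the observed information matrix to get covariances. Find quasi-variances, q, which barely depend on the reference, by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]².
4. Plot q against m. A U shape is normal, but exploding tails warn of underestimation even if the fit converged. List varieties always placed first or last, which have no finite estimate.
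5. If you see those warnings, add farms or report only the order. Deleting the extreme varieties also trims the spread.
6. Otherwise, fit mj = intercept + gj + ej by REML, with random variety effects g and weights 1/q. The square root of the variety variance is your genetic SD.
7. Calculate Cullis heritability as 1 − v/(2 × genetic variance), where v is the mean prediction error variance of pairwise variety differences. Values below about 0.25 are unreliable and may be overstated.

The replication figures come from limited single-environment simulations, and there is no general correction factor. Simulate your own design, convert the values to ranks and rerun both stages, recording bias and failed fits. Include true SDs above your estimate, since an underestimate can make replication look adequate.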